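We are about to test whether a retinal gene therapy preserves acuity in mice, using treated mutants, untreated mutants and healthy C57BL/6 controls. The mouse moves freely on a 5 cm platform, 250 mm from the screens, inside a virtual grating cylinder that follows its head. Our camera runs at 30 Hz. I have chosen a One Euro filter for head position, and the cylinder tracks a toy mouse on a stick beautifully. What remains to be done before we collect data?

Replace that filter with one that makes the cylinder trail the head, and tune it on real mice.

A One Euro filter smooths least during sudden movement, so a head jerk produces a sharp cylinder shift. Stripes then swell on one side, much as a looming object would. The mouse may recoil, drag the cylinder along and recoil again. Your toy cannot reveal this cycle, and a dead zone would also let the large jumps through.

First, center the cylinder on the average of the latest 20 head positions, initializing all 20 to the first valid reading. Expect about 0.3 seconds of lag. Apply this average only to the center, leaving stripe rotation and the head angles used for scoring alone.

Second, and most important, put live mice on the platform and record head and center positions together. Look for bouts in which a shift is followed by a jerk that causes another shift. Extend the window a little at a time until these stop, then lock it for all three groups. Twenty frames is only a working guess, and the startle explanation rests on qualitative observation, so let these traces decide.

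Third, confirm that the lag is affordable. With offset d and screen distance D, spatial frequency is off by up to about d/D. For you, 10 mm means 4%, lasting only until the mouse settles. Your small platform keeps offsets modest.

Fourth, rotate the grating at 12°/s and score the proportion of frames with head velocity within 9°/s of it. Subtract the score of stationary-grating trials evaluated against that same velocity trace. Fit a logistic to the descending part of the spatial frequency curve, and take its half-maximum as acuity. Healthy controls should peak near 0.2 cycles/degree and reach threshold near 0.4.

Finally, repeat the agitation check after any change in software, frame rate or latency.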